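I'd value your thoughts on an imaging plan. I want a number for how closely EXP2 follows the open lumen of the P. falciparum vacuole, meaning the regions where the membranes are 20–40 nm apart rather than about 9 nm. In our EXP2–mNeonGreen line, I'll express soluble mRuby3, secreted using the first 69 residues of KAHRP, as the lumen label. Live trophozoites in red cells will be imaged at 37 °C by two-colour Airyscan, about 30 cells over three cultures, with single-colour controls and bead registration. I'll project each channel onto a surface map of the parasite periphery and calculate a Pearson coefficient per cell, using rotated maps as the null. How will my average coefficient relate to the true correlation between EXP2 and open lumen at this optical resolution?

I first want to follow the reporter to its destination. The first 69 residues of KAHRP contain the signal sequence, but also the PEXEL export motif, RTLAQ, at about residues 54–58. That motif is cleaved in the endoplasmic reticulum, and the product is passed across the vacuole membrane by PTEX, whose pore is EXP2. This leader therefore sends mRuby3 into the red cell cytosol.

Could enough remain in transit to mark the lumen? A parasite 4 µm across has roughly 50 µm² of surface, so a 20 nm average gap holds about 1 fL, against roughly 50 fL of host cytosol. That dilution might leave a visible rim, but the optical blur is about ten times wider than the gap and includes plenty of host signal. Export also probably takes minutes to tens of minutes, whereas mRuby3 matures over an hour or more, so much of the passing protein will be dark. Any fluorescent protein that lingers may be cargo waiting or stalled at PTEX, which would follow EXP2 for reasons unrelated to gap width.

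I also wonder about entry into narrow gaps. A protein roughly 3–4 nm across may fit, but wide regions would still hold at least two to four times more per unit area. That is adequate contrast, and Pearson correlation ignores a uniform baseline, so this is minor.

Your average coefficient would therefore not estimate the true correlation. I expect red host cytosol and a weak coefficient, probably below a real positive association, although stalled cargo could inflate it. Registration and rotated maps cannot repair this. I would use a signal peptide alone, such as that of HSP101, and confirm a peripheral signal with dark host cytosol, ideally released by saponin but not by selective host membrane lysis. Your analysis should then give a useful estimate, somewhat lowered by noise.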